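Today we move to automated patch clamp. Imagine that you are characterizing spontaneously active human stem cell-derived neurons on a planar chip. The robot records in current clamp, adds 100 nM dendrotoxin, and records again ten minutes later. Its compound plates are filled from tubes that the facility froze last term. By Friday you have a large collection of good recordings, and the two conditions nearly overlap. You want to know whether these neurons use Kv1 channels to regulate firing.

With so many cells, your error bars will be tiny, and you will be tempted to say no. But every well received the same stock. If that stock has weakened, the robot has measured an incomplete block very precisely. Dendrotoxin may lose strength within weeks of being dissolved, even when made up correctly and kept frozen.

So begin by finding the dissolution date. Beyond about four weeks, a null needs either a positive control or a repeat with fresh material. The evidence for that deadline is slender, and older tubes may be fine, which is why you test them.

Put a known responder on the chip, such as a cell line expressing a Kv1 subunit sensitive to your dendrotoxin. Use the same batch, plates and fluid path, and check in voltage clamp that its potassium current falls. If it does, Friday's data gain credibility. If it does not, you cannot know when the stock failed, so start again with a new vial and verify that one. You can also plot archived responses against stock age, but expect little insight if every run used old tubes.

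Next, ask whether your protocol could see a threshold shift of 1.5 to 4 mV. Isolated cells spare you the synaptic blockers that connected neurons would need. Record their rate at zero current, then adjust each well's holding current until the voltage between spikes matches its baseline. Why bother? Depolarization inactivates sodium channels, pushing threshold up just as Kv1 block pulls it down.

Have the software average fifty or more peak-aligned spikes per condition and locate the 10 V/s crossing. Add ascending one-second steps, scoring maximum sustained rate in the final 200 ms, and look through individual wells for opposing responses.

You may claim a minor role once the toxin is proven and the intervals exclude meaningful effects. Otherwise, the question stays open.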